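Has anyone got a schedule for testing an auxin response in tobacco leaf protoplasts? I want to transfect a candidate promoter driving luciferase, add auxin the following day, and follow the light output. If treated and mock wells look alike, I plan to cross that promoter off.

A brighter reporter can show less induction. In protoplasts from one Arabidopsis culture, overnight resting raises the cytokinin reporter ARR5p::LUCm3's output but erases most of its response over background. For tobacco and auxin, that is a reason to check.

Start with a 6-hour rest, add luciferin, and treat an hour later. Hold portions of the same transfection for 8 hours and overnight, and read them identically. Compare treated-to-mock ratios and differences in curve area against replicate noise. Keep the promoter on your list until that comparison is done.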